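When a mutant rounds poorly or mistimes mitosis and has high phospho-myosin light chain, the natural step is a RhoA G-LISA on asynchronous cultures, with a normal result taken to rule RhoA out. In Rac1-null mouse kidney collecting duct cells, that test misleads. RhoA activity looks normal in asynchronous and G1/S-arrested cultures, but exceeds that of controls after G2 arrest with the Cdk1 inhibitor RO-3306. Myosin phosphorylation is high even without synchronization, and in regenerating monolayers the excess lies in the neighbors of mitotic cells.

The excess RhoA activity and myosin phosphorylation in G2-arrested mutants depend on the RhoA activator GEF-H1, and knocking it down abolishes both. Why asynchronous lysates look normal isn't established. Other phases may dilute the signal from a minority of G2 cells, although the arrest could instead create the difference by leaving mutants closer to prophase, when RhoA activity normally rises.

Measure RhoA activity in G2 and G1/S fractions alongside asynchronous cultures, comparing genotypes within each condition. For G2, use 2 µM RO-3306 for 20 hours. For G1/S, two 18-hour blocks in 2 mM thymidine, separated by a 9-hour release, work. Lyse G2 cells at the end of the block or immediately on washout. Rac1-null cells enter mitosis within about 15 minutes of release while controls take up to an hour, so a delay compares different phases. Nocodazole is no substitute, as it arrests cells in mitosis, where these mutants bleb and die more than controls.

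Before interpreting a difference, check in matched wells that DNA content and cyclin B1 show equal G2 enrichment and that phospho-histone H3 is no higher in the mutant. Before claiming that RhoA activity also rises in naturally cycling G2 cells, confirm it without the drug, for example with a RhoA biosensor and a cell cycle marker.

To test whether the pathway contributes to the division defect in monolayers, use 5 µM blebbistatin, 1 µM of the ROCK inhibitor Y-27632, or GEF-H1 knockdown. Each restores mitotic rounding in Rac1-null cells. Rounding is also restored by myosin inhibition in 3D spheroids and by myosin or ROCK inhibition in repairing mouse kidneys.

The RhoA rise itself holds for cultured Rac1-null collecting duct cells under RO-3306, but don't assume it in intact kidney, other cell types or other mutants. Asynchronous lysates remain appropriate for responses unrelated to the cell cycle. For a similar division phenotype, though, start with the synchronized design, and don't rule out RhoA until you have measured its activity in a G2 fraction.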